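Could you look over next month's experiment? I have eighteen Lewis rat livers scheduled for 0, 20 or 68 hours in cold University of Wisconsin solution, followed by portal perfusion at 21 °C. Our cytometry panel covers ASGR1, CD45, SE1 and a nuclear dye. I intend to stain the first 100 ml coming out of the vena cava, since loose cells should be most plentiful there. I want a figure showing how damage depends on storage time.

Change the sample you stain. Your 68-hour livers may yield most of their intact hepatocytes only later in perfusion, so their initial hepatocyte share could be several times lower than at 20 hours. Your figure would then suggest that longer storage protects the liver.

1. Divert that first 100 ml, then recirculate about 400 ml for three hours, with identical timing and pressure limits for every liver.
2. Mix and collect the recirculated perfusate before any fresh flush. Base the figure on this sample, which includes the late arrivals.
3. Within an hour, concentrate the cells at 200 g and stain them. Among whole nucleated cells, count those positive for ASGR1 and negative for CD45 and SE1 as presumed hepatocytes.
4. Plot 100 × hepatocytes / all nucleated cells. Show absolute counts too, since total release can roughly halve with severe injury.

The evidence behind this is slim, so verify that the share climbs with aspartate aminotransferase and drops as bile output and oxygen uptake rise. Compare groups without declaring individual livers viable.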